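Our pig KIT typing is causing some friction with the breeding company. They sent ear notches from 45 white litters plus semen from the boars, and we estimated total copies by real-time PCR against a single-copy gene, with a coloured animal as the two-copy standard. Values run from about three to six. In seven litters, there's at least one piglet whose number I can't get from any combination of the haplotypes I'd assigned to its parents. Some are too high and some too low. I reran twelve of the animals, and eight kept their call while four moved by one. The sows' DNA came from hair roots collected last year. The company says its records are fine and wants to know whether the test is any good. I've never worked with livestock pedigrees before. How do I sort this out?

The likeliest problem is that real-time PCR isn't precise enough for these calls. Four of your twelve repeats changed, and five versus six copies is only about a quarter of a cycle. I'd tell the company that the test isn't yet reliable for individual animals, and that these results give no reason to doubt its records.

1. Retype the seven litters' problem piglets, their parents and a few consistent families by droplet digital PCR, outsourcing if necessary. Digest the DNA with an enzyme that cuts outside both amplicons, so that tandem copies separate. If you must use qPCR, run quadruplicates on two days with matched DNA input, families on the same plate and confirmed four and six-copy standards. Leave intermediate values uncalled.
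2. Get fresh ear tissue from those sows. Old hair roots, semen and ear notches can give different ratios, and one miscalled parent can make a whole litter look wrong. Check that your standard really has two copies, since patched pigs can carry the duplication.
3. Revisit the haplotypes. A total of four could be two plus two or one plus three. Two parents of the first kind give only fours, whereas two of the second give two, four or six. List every split for each parent, and use all of a boar's litters to choose between them. Measuring the proportion of copies with the intron 17 splice mutation, by pyrosequencing or droplet PCR, helps separate the alleles and matters for predicting whiteness.
4. If any piglets still don't fit, send the same DNA and their parents' for a standard SNP or microsatellite parentage panel. Cross-fostering, pooled semen and mislabelled notches are all common, so ask about those neutrally.
5. Consider a new allele only after copy number and parentage are confirmed. Unequal crossing over does occur at KIT, but is unlikely to explain seven litters.

Before resuming routine reports, ask the company for about 20 blind duplicates. Matching those will answer its question convincingly.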